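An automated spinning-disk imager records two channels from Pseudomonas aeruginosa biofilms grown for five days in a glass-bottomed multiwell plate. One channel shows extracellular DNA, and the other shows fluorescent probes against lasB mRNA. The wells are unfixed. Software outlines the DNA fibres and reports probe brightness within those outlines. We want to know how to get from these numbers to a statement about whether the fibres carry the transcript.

Begin with what produces light. A probe must pair with its target, so a simple model of fibre brightness is

I = k × N × a × r + b.

Here N is the original number of transcripts, r the fraction retained, a the fraction of those accessible, k the brightness per labelled transcript and b the background.

In native matrix, r is one but a is near zero, because the DNA shields its bound RNA. Thus I is approximately b even when N is large, whichever microscope is used.

Cutting the DNA raises a but eventually drives r to zero. Their product must peak at partial digestion, which gives the procedure.

1. Find the useful range. Rinse unfixed wells gently and give them 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Use CaCl2-supplemented 100 mM Tris, pH 7.5, with 25 mM MgCl2.
2. Hold k constant. Give every well one nuclease-free water rinse, then 15 minutes at 22°C in fresh 40% formamide, 1× SSC. Add 100 µL of smiFISH mix with probes pre-annealed to fluorescent FLAP oligonucleotides, and leave sealed and dark overnight at 37°C.
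3. Watch r. Wash gently, apply 2 µM TOTO-1 for 15 minutes and image, scaling contrast to fibres. Judge continuity against untreated wells.
4. After thresholding, calculate Manders M = probe intensity on DNA / total probe intensity. Select the smallest dose with clear signal on unbroken fibres, probably 0.05–0.1 mg/mL.
5. Estimate b at that dose using scrambled probes, FLAP alone and a lasB knockout. Sense probes check for DNA binding, while ssrA probes should mark cells alone.

Because a and r remain unknown, I cannot give N, and only identically digested wells are comparable. The dose range rests on limited evidence, so titrate for this plate format and each enzyme lot.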